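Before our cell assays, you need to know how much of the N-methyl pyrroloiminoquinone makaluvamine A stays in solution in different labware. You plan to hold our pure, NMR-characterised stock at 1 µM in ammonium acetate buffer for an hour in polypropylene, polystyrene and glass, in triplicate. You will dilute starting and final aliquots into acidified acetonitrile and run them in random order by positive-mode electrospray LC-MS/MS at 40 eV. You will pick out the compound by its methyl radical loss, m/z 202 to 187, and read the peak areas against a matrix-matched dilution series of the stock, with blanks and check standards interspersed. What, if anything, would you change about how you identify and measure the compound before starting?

Protonated makaluvamine A should appear at m/z 202, and losing a methyl radical gives 187. Radical losses are unusual for many electrospray ions, but reasonable for a conjugated, N-methylated system like this. The transition is not a unique fingerprint, since a methylated isomer could give it too. That would matter in a sponge extract, but your stock is pure and identified by NMR, and an hour in mild buffer offers no plausible route to moving that methyl group.

The electrospray source is also an electrochemical cell, and an iminoquinone can be partly reduced during ionisation, shifting some signal to 204. Your standards share the samples' matrix and should undergo the same conversion, while random order and check standards cover drift. Likewise, 40 eV need not be the optimum energy, provided that your dilution series shows adequate signal.

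Ammonium acetate supplies a little ammonia, which can attack some quinones, but exchange at this compound's amino group would simply return the same molecule. Hydrolysis should be slow under these conditions. The acid and acetonitrile keep the compound protonated and suppress its binding to glass and plastic, which should protect it in the autosampler vials. They could also strip adsorbed compound off the test surfaces, but you are withdrawing aliquots before dilution, so that loss will remain measurable.

The plastics might release additives, and glass can release sodium, either of which could alter ionisation. After only an hour in aqueous buffer, followed by dilution and chromatography, I would expect little effect. An additive would also have to share the retention time and both masses to pass as your compound. Binding of the cation to glass is plausible, but that is part of what you are trying to measure.

I would keep the identification and measurement as planned, using 202 to 187 at the stock's retention time. My one precaution is to take the starting aliquot from the freshly made solution before it touches the test vessels, so that rapid adsorption is counted. I am confident that this will give a sound comparison of how much stays dissolved in each material in this buffer.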